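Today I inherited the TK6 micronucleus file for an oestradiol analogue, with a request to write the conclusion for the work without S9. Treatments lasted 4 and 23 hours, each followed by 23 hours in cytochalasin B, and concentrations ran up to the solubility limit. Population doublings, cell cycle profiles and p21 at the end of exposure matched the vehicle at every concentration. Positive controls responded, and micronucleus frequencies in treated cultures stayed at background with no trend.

Do I need more exposure time? Oestradiol itself can be missed after one day despite recovery, plausibly because arrested cells don't divide while it is present. For a compound that slowed cycling, I'd want 48 hours of treatment and then 23 in cytochalasin B before accepting a negative.

Here, though, doublings, cycle profiles and p21 all match the vehicle. These cells kept dividing throughout treatment, so the standard schedules gave them their opportunity. I'll report the analogue as negative in TK6 without metabolic activation, tested to its solubility limit.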